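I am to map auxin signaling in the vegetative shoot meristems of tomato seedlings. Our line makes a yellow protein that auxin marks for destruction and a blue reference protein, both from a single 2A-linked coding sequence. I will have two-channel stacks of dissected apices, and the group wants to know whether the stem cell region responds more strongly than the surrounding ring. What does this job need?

I could just call the lowest yellow/blue ratio the strongest response, but I don't know what the ratio looks like without degradation. In Arabidopsis inflorescence meristems, one such reporter dips centrally even without a degron, for reasons unknown. Whether that happens in vegetative tomato meristems is open, so I need my own baseline.

I'll request a tomato line with our promoter, fluorophores and linker, no degron, and nuclear localization signals on both proteins. After checking expression in the generation I'll image, I'll acquire and process it exactly like the sensor. I'll take nuclear ratios from one layer, align the apices on their centers, divide by each image's mean, and set the maps side by side. Scaling won't remove a dip. I'll also check that added auxin lowers the sensor's raw ratio while the control's holds steady.

Wherever the control is even, I'll read the sensor as it stands. If both sink in the stem cell region, that proves neither signaling nor artifact, and I'll get independent evidence before reporting a strong response.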